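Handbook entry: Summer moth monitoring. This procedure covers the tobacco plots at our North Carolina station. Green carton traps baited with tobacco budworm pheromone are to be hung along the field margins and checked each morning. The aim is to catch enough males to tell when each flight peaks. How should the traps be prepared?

1. Confirm the target species, because trap shade affects catches even at night. For corn earworm at this state's corn and sorghum edges, wire cones catch more with white cheesecloth over cone and collector, and that wrap is worth checking locally.
2. Match the trap to that species. These lures are for tobacco budworm, which favors green or orange over white or yellow, so a pale covering would work against you.
3. Bait the green cartons and hang them as usual, since their color already suits this moth.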